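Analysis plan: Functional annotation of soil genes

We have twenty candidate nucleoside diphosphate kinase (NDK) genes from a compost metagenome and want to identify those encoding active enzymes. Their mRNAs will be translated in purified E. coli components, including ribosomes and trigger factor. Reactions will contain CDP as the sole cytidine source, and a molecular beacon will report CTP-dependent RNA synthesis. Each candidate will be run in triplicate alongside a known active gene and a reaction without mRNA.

The usual approach is to withhold only purified NDK, but host enzyme in other ingredients can make inactive candidates give a signal. We will therefore also withhold trigger factor, a dispensable chaperone whose NDK contamination can survive stringent cleanup. Remaining tagged proteins will receive two stringent affinity purifications, and ribosomes two salt and Triton X-100 washes followed by buffer exchange.

Because the evidence is from one laboratory, scoring will begin only once the known gene clearly exceeds the no-mRNA reaction. We anticipate lower translation yield and will check expression of negative candidates in less purified mixture.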